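Staining plant sections with antibodies is meant to show where each cell wall sugar lies. I've been reading that the salty buffer suited to one antibody family can leave others labelling faintly, probably because salt loosens their grip. The sugar then looks scarce, and the remedy is to wash with less salt.

What I take from this is that a plentiful background component can weaken the very binding being measured, and the sample gets the blame.

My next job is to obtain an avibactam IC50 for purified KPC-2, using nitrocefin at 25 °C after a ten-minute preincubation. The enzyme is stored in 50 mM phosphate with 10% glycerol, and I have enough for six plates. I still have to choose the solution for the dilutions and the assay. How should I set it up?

It would be easy to carry on in the storage buffer, but then one component would dwarf both drug and substrate in every well. Phosphate would be my version of the salty wash, and avibactam my antibody. I'd need extra drug to get half inhibition, and would call it weaker than it is.

The remedy doesn't transfer directly, though. My trouble is a particular ion, so cutting NaCl won't cure it. Phosphate is a known competitive inhibitor of KPC-2, with a Ki of roughly 7 mM, and at the usual 50 mM it pushes Km and IC50 up severalfold.

I'll use 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. The enzyme needs diluting more than a hundredfold overall to bring phosphate below 0.5 mM. My first plate will compare 10, 30 and 100 mM buffer at equal ionic strength, adjusted with NaCl, to show whether my working concentration interferes.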